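The biggest colonies on a yeast editing plate are often unedited when the CRISPR plasmid carries two GAL1 promoters. Recombination between these probably deletes the costly machinery, freeing those cells to grow.

Similarly, Rhodopseudomonas palustris can grow in kanamycin while most cells apparently lack the resistance plasmid, possibly because killing is slow. In both cases, growth delivers a population unlike the one intended.

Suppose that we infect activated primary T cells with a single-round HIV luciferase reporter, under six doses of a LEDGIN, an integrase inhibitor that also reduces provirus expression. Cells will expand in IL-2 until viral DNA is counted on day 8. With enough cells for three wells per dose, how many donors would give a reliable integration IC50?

Multiplication separates this treatment from its measurement, and whenever carriers of a load lag behind, they become scarce. Here the load is viral expression, which appears to get cells outgrown even with a single-round reporter. Vehicle cultures lose proviruses per cell, as the yeast plate loses active editors, while silenced proviruses persist. The curve can flatten or invert, and extra donors would only make a biased estimate more precise.

Change the schedule before choosing the number. Harvest around day 3 and use nested Alu-LTR qPCR, normalized to a single-copy gene, which excludes unintegrated DNA without waiting. Resample the same cultures around day 7. If the late-to-early ratio rises with dose, suspect selection. Fit the IC50 to day 3, and set donor numbers from the variation in those early fits.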